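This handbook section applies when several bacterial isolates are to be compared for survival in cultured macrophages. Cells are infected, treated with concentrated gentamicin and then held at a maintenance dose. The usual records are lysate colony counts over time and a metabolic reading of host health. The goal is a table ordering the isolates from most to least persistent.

1. Plate a lysate after the concentrated dose. This count, L0, accounts for unequal uptake.
2. Reserve wells for measuring release at every time point. Bacteria that exit alive die in gentamicin and appear cleared, even when host metabolism looks healthy.
3. Two hours before sampling, wash twice and feed with drug-free medium, so that exiting bacteria survive. Plate the second wash to reveal leftovers.
4. Plate the whole supernatant (S), then the same well's lysate (L). Washing first would discard the evidence.
5. Test every isolate for growth in this medium, using microscopy or timed colony counts of macrophage-free supernatant. Division inflates S, its onset is uncertain, and optical density can overlook it. Shorten the drug-free period if numbers rise.
6. Rank by L/L0, listing S/(S+L) and (S+L)/L0 alongside. An isolate with low retention and high release cannot be labelled a poor survivor.
7. Compare several periods, since each misses earlier departures. If release stays low and similar across isolates, the ordinary ranking stands.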